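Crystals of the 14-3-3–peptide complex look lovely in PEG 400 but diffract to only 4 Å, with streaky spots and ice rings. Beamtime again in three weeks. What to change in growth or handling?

My best bet is the freezing. Ice rings point to inadequate cryoprotection or too much liquid in the loop, and either could also explain the streaks. Raise PEG 400 to 30–35% in mother liquor, in two or three steps of about 30 seconds, keeping peptide in the soak. Use a loop matched to the crystal, wick off the excess and plunge immediately into fresh nitrogen. If you are already above 30%, suspect drop dilution or frost during transfer.

The quickest test is to shoot one crystal at room temperature in a capillary sleeve, plus a frozen loop of cryosolution alone. Sharp spots at room temperature implicate handling, while 4 Å again suggests a poorly ordered lattice.

Set up trays now to cover that possibility. Use freshly gel-filtered protein at 10–15 mg/ml with a twofold excess of peptide, screen finely around your PEG concentration and pH, and include 5% glycerol. Try 4 °C and microseeding at slightly lower PEG. Meanwhile, dehydrate some existing crystals overnight against 5–10% more PEG.

If those fail, remove the flexible C-terminal tail of 14-3-3 (after residue 231 in sigma) and trim the peptide, ordering it now given your deadline.

Take about twenty crystals across these treatments, including small ones, which cool better. At the beamline, raster for the best region and try annealing poor ones for a few seconds.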